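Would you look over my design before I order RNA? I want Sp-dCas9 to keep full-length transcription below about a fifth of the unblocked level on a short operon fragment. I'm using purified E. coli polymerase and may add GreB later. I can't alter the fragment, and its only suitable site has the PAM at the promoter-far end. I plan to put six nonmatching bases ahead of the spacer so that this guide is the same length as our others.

Your length-matching bases would form an unpaired 5′ tail facing a polymerase that arrives PAM-distally. In that geometry, a six-base tail increases read-through. Removing it helps, but an ordinary guide still passes roughly 40%, which would miss your goal.

1. Use those six positions for an inverted repeat. Reverse-complement the first six bases of the unpadded guide and attach the result to its 5′ end. You keep the length you wanted, and this design brings read-through to about 10% without GreB, probably by pairing with the displaced strand.
2. Order the unpadded guide as a reference. The effects of both tail and repeat are established at only one target, so measure yours.
3. Run single-round replicates with equal occupancy and transcription time. Include a no-dCas9 reaction and a separate PAM-proximal control template.
4. Repeat the comparison if you introduce GreB. It raises ordinary-guide read-through to around 70%, and the 10% figure applies without it.

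Adopt the repeat guide once its full-length yield is below a fifth of the no-dCas9 yield under your working conditions.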